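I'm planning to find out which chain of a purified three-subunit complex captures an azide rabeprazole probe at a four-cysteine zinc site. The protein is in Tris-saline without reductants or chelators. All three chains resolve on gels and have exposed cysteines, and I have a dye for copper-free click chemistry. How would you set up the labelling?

People usually worry about the buffer stripping zinc, but yours contains no chelator.

Think instead about identifying a carrier by something it can hand to close companions. Recipients then look just like the source. A marmoset can have fluorescent sperm with no detectable transgene in them, possibly because immune cells acquired from a transgenic littermate deposit the glowing protein.

Your handover is chemical and better understood. The probe binds through a disulfide, and exposed cysteines on any chain can release it or take it over. The real target would look weaker, and you might report three reactive chains where there is one.

Cap those cysteines with N-ethylmaleimide, added no later than the probe. The zinc-bound ones mostly resist it and still get labelled. Add the blocker together with 2 µM final probe, allow ten minutes at room temperature, then click immediately and run a non-reducing gel. Experience with this is limited, so try 0, 1, 10 and 50 mM blocker and keep the lowest concentration giving a sharp, selective band.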